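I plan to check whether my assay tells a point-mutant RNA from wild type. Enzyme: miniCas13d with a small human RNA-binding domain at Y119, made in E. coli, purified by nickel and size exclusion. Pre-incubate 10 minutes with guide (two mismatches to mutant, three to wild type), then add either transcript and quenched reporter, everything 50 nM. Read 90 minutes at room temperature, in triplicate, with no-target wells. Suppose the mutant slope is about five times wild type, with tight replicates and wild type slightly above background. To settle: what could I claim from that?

The obvious reading is that the assay distinguishes the two transcripts. Two mismatches still allow activation, while the third suppresses most of it, leaving a little wild-type activity above the no-target wells.

Could the added RNA-binding domain undo that by holding mismatched targets on the enzyme? If it did so enough to matter, wild type would activate nearly as well as mutant and the slopes would converge. But the fivefold gap is measured with the domain already present, using the same guide and equal transcript concentrations, so any such stabilisation is included in the result. It might contribute to the small wild-type signal, but with tight replicates the two remain well separated.

The obvious reading holds. I could claim that this enzyme and guide discriminate the point mutant from wild type by about fivefold in reporter cleavage rate, at 50 nM target and room temperature over 90 minutes, with low residual activation by wild type.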